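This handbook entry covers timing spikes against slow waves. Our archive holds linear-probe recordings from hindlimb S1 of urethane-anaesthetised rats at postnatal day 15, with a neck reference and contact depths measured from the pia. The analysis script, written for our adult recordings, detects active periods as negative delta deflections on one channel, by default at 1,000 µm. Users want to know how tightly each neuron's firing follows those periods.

1. Override the default, because 1,000 µm may be nearly flat and give unreliable timing. Pup delta reverses gradually around 750–900 µm (layers IV–V), against 400 µm in adults.
2. Plot mean squared 0.5–3 Hz voltage against depth, and confirm opposite signs across the trough, since animals vary.
3. Detect events in layer VI, roughly 1,500–1,600 µm down, where negativity is largest. Only adults peak in layer V.
4. Never scale adult depths down. Layer thickness is already adult-like, and the difference comes from immature middle-layer synaptic currents.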